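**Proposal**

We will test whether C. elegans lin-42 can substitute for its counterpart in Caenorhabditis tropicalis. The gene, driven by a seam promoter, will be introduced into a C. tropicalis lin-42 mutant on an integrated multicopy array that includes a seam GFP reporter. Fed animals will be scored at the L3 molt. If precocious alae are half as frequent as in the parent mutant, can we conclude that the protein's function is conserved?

**Review**

The material used to track the transgene will be active in the same cells as the gene being tested. Tracking tools can disturb a living process, and their effects are then easily assigned to something else. In Toxoplasma, a heavily expressed lipid probe makes secretory vesicles pile up, probably by monopolising its target, and the pile is readily mistaken for a normal organelle.

Here, fewer alae caused by the array itself would be read as rescue. In C. elegans lin-42 nulls, multicopy scm::gfp or mlt-10::gfp removes most precocious alae with no rescuing gene at all. Promoter titration is a possible but untested explanation, and not every reporter does this, so your species and construct need a direct check.

The unmarked parent is therefore an insufficient baseline. Please test rescue without the reporter, and include a promoter-only array. Score both beside the parent by DIC, about 100 animals each, distinguishing partial from complete alae. Claim conservation only if the coding sequence reduces alae beyond the promoter-only control.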